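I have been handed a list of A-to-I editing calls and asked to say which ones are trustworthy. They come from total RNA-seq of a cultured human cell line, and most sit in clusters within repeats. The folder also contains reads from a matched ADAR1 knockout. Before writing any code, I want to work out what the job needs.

My instinct is to reject whatever survives the knockout. But those cells retain ADAR2, which can preserve approaching half of clustered Alu editing, largely in introns, even outside neural cells. I therefore need cells lacking both enzymes. Given adequate coverage, I will accept clusters losing at least 85% of their G/(A+G) there, reject unchanged ones, and leave the remainder open. The single knockout only tells me what depends on ADAR1. Published experience is mixed, so I will check each knockout for editing-type clusters above the C-to-T and G-to-A background.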